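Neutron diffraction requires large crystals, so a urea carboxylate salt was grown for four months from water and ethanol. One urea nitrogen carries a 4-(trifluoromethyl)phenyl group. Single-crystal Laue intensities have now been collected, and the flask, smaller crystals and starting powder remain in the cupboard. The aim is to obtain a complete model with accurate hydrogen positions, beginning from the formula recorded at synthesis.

Start from what produces a reflection. Its intensity is proportional to |F|², where

F(h) = Σ oⱼ bⱼ Tⱼ exp(2πi h·xⱼ).

Here o is occupancy, b is scattering length, T is the displacement factor and x is position. Fluorine and oxygen have nearly equal scattering lengths, about 5.7 and 5.8 fm. Partly occupied fluorines can therefore imitate oxygens, with inflated displacement parameters smearing out the surplus. A converged disorder model does not prove that fluorine is present.

Nor does the synthetic formula, because aryl CF₃ can become COOH during long residence in aqueous ethanol. The evidence is sparse, and neither rate nor mechanism is established. Identity must therefore come from observations independent of the model.

1. Since the elements scatter alike, use shape. Refine without the group's terminal atoms and calculate a difference map. CF₃ gives three maxima about 1.33 Å from carbon and 106° apart, or a ring. Carboxyl gives two about 123° apart around a planar carbon. The bond to the aryl ring is about 1.49 Å either way and decides nothing.

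2. Since composition changes, use mass. The loss is 68.9952 − 44.9977, or about 23.998 Da. Compare starting powder, mother liquor and washed crystals by high-resolution negative electrospray, since crystals may differ from their solution.

3. If available, use fluorine NMR to see whether the resonance near −60 ppm has disappeared.

4. For carboxyl, refine two unrestrained oxygens. Distances near 1.21 and 1.31 Å imply an acid, while two near 1.25 Å imply carboxylate. Seek the proton as a negative neutron peak along an O···O contact of 2.5–2.7 Å. Hydrolysis releases acid, so recount the cations and revise the formula.

5. If fluorine is supported, refine two restrained orientations as needed. Allow a mixture only if the crystals contain both species.

Finally, require a featureless residual map, reasonable displacements, charge balance and agreement with the measured mass. Report any converted material as a different compound, and try rapid growth from fresh solid in dry solvent for the parent.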